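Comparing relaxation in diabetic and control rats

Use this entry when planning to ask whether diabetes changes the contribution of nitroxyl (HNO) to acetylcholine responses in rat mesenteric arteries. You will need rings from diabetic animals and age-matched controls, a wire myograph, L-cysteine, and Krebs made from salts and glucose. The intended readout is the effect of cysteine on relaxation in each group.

1. **Put EDTA in both groups' Krebs.** Start near the conventional 26 µM and adjust as needed. Without a chelator, 3 mM cysteine given five minutes beforehand inhibits the HNO donor Angeli's salt in diabetic rat mesenteric arteries but fails in healthy ones. EDTA restores the inhibition in healthy vessels. An effect confined to diabetes therefore does not by itself show a change of mediator.
2. **Run full Angeli's salt curves, with and without 3 mM cysteine, in each group.** Success in diabetic rings cannot validate the controls. The rescue is known for this donor and is not established for HNO made by the vessel.
3. **Record the acetylcholine curves in that same buffer.** The donor check applies only to the conditions in which you ran it.
4. **Compare pEC50 and maximal relaxation.** A fall in either is inhibition, which supports a role for HNO without proving it.
5. **Review older chelator-free records.** Keep clear inhibitions, since the problem is a false negative. Mark null results that lack their own positive control as inconclusive, and repeat them with EDTA.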